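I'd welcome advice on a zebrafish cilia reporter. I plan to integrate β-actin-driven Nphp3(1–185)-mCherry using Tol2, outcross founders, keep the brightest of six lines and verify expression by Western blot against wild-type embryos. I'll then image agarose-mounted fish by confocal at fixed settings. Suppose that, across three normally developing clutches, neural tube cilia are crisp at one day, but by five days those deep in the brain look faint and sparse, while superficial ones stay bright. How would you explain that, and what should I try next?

The most useful clue is that the loss follows depth. At one day you image the neural tube through roughly tens of micrometres of fairly clear tissue. By five days, deep brain may lie 150–300 µm down, beneath pigment and densely packed cells. If scattering and aberration reduce the detected signal by a factor of e every 100 µm or so, only about 5–20% remains. Cilia are roughly 0.25 µm wide, so many would drop below detection and look sparse as well as faint.

Could continual loading with the Nphp3 fragment damage cilia, particularly in your brightest line? It is a targeting fragment lacking most of the protein, and it would have to eliminate many deep cilia while sparing brightly loaded superficial ones. Substantial ciliary disruption also tends to cause body curvature, hydrocephalus or kidney cysts. Three normally developing clutches make this an unlikely explanation, although they don't exclude subtle signalling changes.

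The reporter supply could also fall. Any maternal contribution dwindles over the first few days, and β-actin transgenes can be weaker in some differentiated cells. However, an integrated transgene keeps producing protein, and mCherry matures in roughly an hour, which is fast relative to this interval. Expression would have to drop severalfold specifically in deep cells to rival the expected optical loss. That pattern should follow cell type, and a whole-embryo Western would not resolve it.

The likeliest explanation is therefore optical attenuation in a larger, pigmented animal. Try PTU or a pigment-deficient background, mount the region close to the objective, and use a long-working-distance water-immersion lens with laser power increased with depth. To confirm, cryosection five-day brains and compare mCherry with an Arl13b stain. I expect deep cilia to be clearly labelled once the overlying tissue is gone. If they are Arl13b-positive but still lack mCherry, try another line or promoter.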